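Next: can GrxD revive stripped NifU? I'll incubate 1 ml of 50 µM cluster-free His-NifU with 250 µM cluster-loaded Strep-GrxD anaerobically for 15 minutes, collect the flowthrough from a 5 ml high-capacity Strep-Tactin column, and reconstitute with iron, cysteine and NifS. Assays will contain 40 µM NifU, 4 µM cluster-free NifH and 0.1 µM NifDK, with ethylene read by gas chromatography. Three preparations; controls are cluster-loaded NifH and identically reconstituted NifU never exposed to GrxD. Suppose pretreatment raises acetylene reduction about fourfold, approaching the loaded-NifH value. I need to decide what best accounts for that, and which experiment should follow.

The column receives 250 nmol of GrxD, roughly 3 mg, against a capacity of tens of milligrams. Overloading is therefore unlikely. Activating 4 µM NifH dimer needs about 8 µM [Fe2S2], whereas even 1% leakage would supply only around 1 µM. Direct donation by contaminating GrxD is a poor explanation, and an anti-Strep blot can check it.

Pretreatment could also simply add iron and sulfur to NifU's assembly sites. At 40 µM NifU, modest occupancy could supply all the NifH. However, both samples subsequently receive iron, cysteine and NifS, so raw material should not distinguish them if reconstitution uses the usual excess. NifH is also in fortyfold excess over NifDK, so activity may be nearing saturation, and fourfold activity need not mean fourfold cluster delivery.

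The best explanation is that GrxD restores NifU's permanent core [Fe2S2] cluster, which reconstitution replaces poorly and which supports assembly of the [Fe4S4] clusters delivered to NifH. Activity alone does not locate the cluster, so the next experiment should test transfer to a NifU variant retaining only the core site. After GrxD removal, and before any reconstitution, iron analysis and visible and EPR spectra should show up to one [Fe2S2] per monomer, with cluster-free GrxD giving none.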